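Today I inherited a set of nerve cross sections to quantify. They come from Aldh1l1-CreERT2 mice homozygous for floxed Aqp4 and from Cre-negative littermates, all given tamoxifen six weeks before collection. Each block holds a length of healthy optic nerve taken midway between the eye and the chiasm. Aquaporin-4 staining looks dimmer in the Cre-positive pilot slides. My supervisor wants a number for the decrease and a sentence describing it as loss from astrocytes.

First I will compare the genotypes within a nerve outline drawn independently of aquaporin-4, because selecting bright pixels would discard the very areas that lost protein.

Can I call that loss astrocytic? In tongue I would expect this driver to reach Schwann cells, which can express Aldh1l1, and in other peripheral nerves I would have to check. These sections are optic nerve, however. It is a central tract containing astrocytes and myelinated by oligodendrocytes, and the healthy tract has no Schwann cells. Its aquaporin-4 is astrocytic, so the ordinary reading holds and I can use the ordinary workflow.

1. I will code the slides, stain both genotypes together for aquaporin-4, GFAP and neurofilament, and include a section without primary antibodies.

2. I will image matching levels of each nerve at fixed settings, chosen so that the brightest controls do not saturate.

3. I will trace the tract in the neurofilament channel, leaving out the sheath, folds and tears. GFAP will show whether astrocytes are still present throughout it.

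4. I will measure mean aquaporin-4 intensity inside each outline, subtract background, and average the sections to obtain one value per mouse.

5. After decoding, I will calculate the percentage decrease as 100 × (1 − Cre-positive mean / Cre-negative mean). I will give a confidence interval, with the mouse as the unit of analysis.

Some remaining signal would not surprise me, since a share of astrocytes may retain an intact allele and existing protein takes time to clear. For that reason, I will not present the decrease as a recombination rate.

If the full set agrees with the pilot slides, I will give my supervisor the estimate and write that induction reduced astrocytic aquaporin-4 in the optic nerve.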